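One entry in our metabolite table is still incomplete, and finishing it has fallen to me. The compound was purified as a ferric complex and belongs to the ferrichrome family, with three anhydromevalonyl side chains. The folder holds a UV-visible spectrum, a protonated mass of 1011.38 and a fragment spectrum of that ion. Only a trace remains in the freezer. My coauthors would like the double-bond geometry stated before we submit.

Can the spectrum on file settle this? It cannot, because with iron bound the cis and trans forms fragment much alike. Before sacrificing the remainder to degradation, I should look at the metal-free molecule, where their pathways diverge.

1. I strip the metal from a small aliquot first, as the conditions were meant for milligrams. That takes excess 8-hydroxyquinoline with the aqueous complex for 30 minutes at 60 °C, five washes with chloroform, and C18 desalting of the water layer.

2. I infuse in positive electrospray and look for a drop of 52.91 Da, to m/z 958.47. This protonated ligand is my precursor. A metal adduct will not do.

3. I collect ion trap MS/MS near 35% normalized collision energy, and at settings on either side to check consistency.

4. I ask what leaves most readily. Prominent departure of hydroxyornithine from within the ring (130.074 Da, giving 828.399), with every acyl group left behind on the ion, means trans. I would expect 716.35 too, and smaller peaks at 759.39 and 629.31. A bare ladder of 112.052 Da acyl losses (846.42, 734.37, 622.32) means cis.

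5. I verify any loss of 130. Acyl plus water weighs 130.063 Da and is a minor route for cis. Telling the two apart calls for resolving power around 100,000, using precursor-to-fragment differences. At unit resolution, I have to rely on the peak's strength and its companions.

A reviewer might read hydroxyornithine loss as a sign of an ester-linked siderophore. If material allows, I can hold a little at pH 12 for an hour, which esters would be unlikely to survive.

The manuscript should say that MS/MS supplied the geometry. This is an unexplained, thinly supported rule, not yet tried on mixed cis/trans molecules or outside the ferrichromes, so anything ambiguous gets compared with authentic compounds.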